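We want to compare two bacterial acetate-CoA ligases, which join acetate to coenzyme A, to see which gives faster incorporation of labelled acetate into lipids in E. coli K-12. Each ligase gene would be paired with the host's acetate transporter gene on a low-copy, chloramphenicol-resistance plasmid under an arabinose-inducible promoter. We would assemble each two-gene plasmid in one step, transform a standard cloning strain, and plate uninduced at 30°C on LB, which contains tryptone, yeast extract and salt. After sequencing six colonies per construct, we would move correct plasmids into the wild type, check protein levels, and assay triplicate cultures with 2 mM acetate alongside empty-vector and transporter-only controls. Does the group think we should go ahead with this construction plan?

The likeliest obstacle to building these plasmids would be the transporter, since excess membrane protein can slow growth and favour colonies carrying broken inserts. That requires appreciable expression during cloning, though. The arabinose promoter is tight without inducer, and none of the ingredients of LB is a meaningful source of arabinose. LB lacks added glucose to repress it further, but a small leak from a few plasmid copies at 30°C should produce little of a protein that the host already makes.

The ligases could in principle burden cells by consuming ATP and tying up coenzyme A, especially with a transporter feeding them. Here both proteins would be scarce, the plates contain no added acetate, and the product is acetyl-CoA, which the cell constantly uses, releasing the coenzyme again. I see little selection against a correct construct.

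Using a host gene also creates homology with the chromosome, but standard cloning strains are deficient in recombination, and you will sequence before moving into the wild type. Joining two genes and a backbone in one step is routine. Even if only half the colonies were correct, the chance of all six being wrong would be one in 64 for each construct, so your screen is large enough.

Once you reach the assay, the wild type's own acetate activation will contribute some labelling. That background is common to both constructs, and your empty vector measures it, while the transporter-only control shows what extra uptake adds. Checking protein levels will then help you distinguish a better enzyme from one that is simply more abundant. Since you are asking which gives faster incorporation in this host, those are the appropriate comparisons.

Yes, you should go ahead with the construction as planned. I am confident that it gives you a good chance of recovering both plasmids intact, and none of these concerns warrants changing it.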